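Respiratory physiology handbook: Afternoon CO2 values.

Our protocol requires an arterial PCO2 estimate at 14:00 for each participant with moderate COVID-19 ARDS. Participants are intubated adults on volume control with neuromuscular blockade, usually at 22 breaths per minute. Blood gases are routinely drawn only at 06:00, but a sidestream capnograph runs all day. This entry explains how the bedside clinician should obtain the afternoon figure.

Most people would copy the displayed end-tidal number and add a constant. However, the gap varies between patients and widens with hypercapnia. The following procedure removes the average gap and nearly halves the scatter.

1. Confirm stable circulation, absent respiratory effort and tolerance of a pause, because holding inflation can lower blood pressure. Log the baseline end-tidal value.
2. Switch to 10 breaths per minute at an inspiratory-to-expiratory ratio of 1:2, with oxygen unchanged. This gives slow regions 4 seconds to empty.
3. Promptly hold end-inspiration for 10 seconds, since longer expiration alone seems insufficient.
4. Read the end of the first exhalation. Check the plateau and flow trace, because efforts depress the value.
5. Enter it without any dead-space correction, as it already averages 1–2 mm Hg above arterial. Allow about ±6.5 around that bias.
6. Reinstate the original settings. Skip immediate repeats, which may be affected by carry-over.

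Validation is sparse, so also try this just after morning blood sampling. Use blood for tight control, severe ARDS, hypocapnia, instability or brain injury.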